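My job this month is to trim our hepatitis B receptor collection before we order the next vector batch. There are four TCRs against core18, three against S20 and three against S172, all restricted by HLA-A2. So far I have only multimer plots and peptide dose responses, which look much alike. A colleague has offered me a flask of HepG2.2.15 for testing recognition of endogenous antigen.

What would silence on that flask mean? For core18 and S20 it should be informative, since the line presents both well. But S172 receptors can overlook it while recognizing S-transfected HeLa or even infected HepaRG, given HLA-A2. I could lose a whole specificity, and my peptide data, which bypass processing, would give no hint why.

So my main effort goes into getting different antigen levels and unrelated backgrounds into the first experiment. I'll accept the flask, request envelope-rich HepG2-SML, and transiently express full-length S in stable HLA-A2 HeLa, with core transfectants for the core receptors. I must check that the epitopes match and include antigen-free HepG2 and HLA-A2 HeLa.

I'll plate TCR-positive effectors at ratios from 1:1 down to 1:50, giving hepatoma cultures 72 hours. I need viability as well as IFN-γ, or I might overlook killing with weak secretion.

Then I'll draw a grid of targets against epitopes, ticking a box when any receptor for that epitope responds specifically. Only failures in ticked boxes justify removal for nonrecognition. An epitope with no ticks sends me back to increase antigen and switch backgrounds. Anything attacking antigen-free cells goes out.

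For ranking within each epitope, I'll add purified, transduced CD4 cells to see which receptors function without CD8. Multimer brightness could flatter or undersell them.

Transfectants only establish processing, so the winners go onto infected, differentiated, HLA-A2-expressing HepaRG. Hydrocortisone comes out when the T cells go in, leaving about two days before the targets suffer. I'll collect IFN-γ, ALT, HBeAg and viral DNA, expressing DNA per well because dividing T cells inflate cell counts. Even that won't prove presentation in patients.

The S172 evidence is slim. Scarce antigen plus modest avidity is plausible, but background might matter too. If my targets disagree, I can titrate S within one line, then compare both backgrounds with one construct at matched antigen and HLA levels.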